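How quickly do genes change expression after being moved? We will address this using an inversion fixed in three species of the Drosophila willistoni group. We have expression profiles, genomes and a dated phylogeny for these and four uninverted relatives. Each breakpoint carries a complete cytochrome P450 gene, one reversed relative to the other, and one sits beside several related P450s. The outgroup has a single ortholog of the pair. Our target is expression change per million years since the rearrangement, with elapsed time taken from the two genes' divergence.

Both breakpoint genes are complete, and one adjoins a cluster of its own family. This suggests that they were tandem neighbors before the inversion carried one away. The outcome would resemble a duplication made by staggered-break repair, but the genes would have started diverging earlier. If their age is twice the inversion's, our expression rate will be half its true value.

A lone outgroup ortholog offers no protection, as the pair may have arisen since that lineage separated. Nor does counting events, because inversions break between duplicates too readily.

First, obtain the denominator from the phylogeny. The younger limit is the three carriers' last common ancestor, and the older limit is their divergence from the nearest uninverted species.

Second, compare the two junctions with each other and with uninverted sequence, spacers included. Look for the shared intergenic DNA and truncated or decayed genes that staggered breaks often leave.

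Third, place the duplication on a tree of the pair, the clustered P450s and outgroup genes. Finding the pair side by side in an uninverted relative would strongly support prior duplication.

Fourth, calculate T = K/(2r) with its uncertainty, taking K as corrected synonymous divergence and r as 0.011 per site per million years per lineage. Use noncoding sites for any duplicated segment, and omit transposons, which have separate histories.

Fifth, divide expression change by both phylogenetic limits and report the range. Substitute T only if it agrees with those limits and the junctions indicate staggered breaks. Show a clearly older T as a separate duplication event.

Finally, if the limits and the structure both prove uninformative, treat T as an approximate maximum age and the rate as an approximate minimum.

That bound fails if gene conversion continued after inversion, and ancestral polymorphism could put the origin before the older limit. How often copy ages mislead is poorly known, so the comparison with the phylogeny is our check at this locus.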